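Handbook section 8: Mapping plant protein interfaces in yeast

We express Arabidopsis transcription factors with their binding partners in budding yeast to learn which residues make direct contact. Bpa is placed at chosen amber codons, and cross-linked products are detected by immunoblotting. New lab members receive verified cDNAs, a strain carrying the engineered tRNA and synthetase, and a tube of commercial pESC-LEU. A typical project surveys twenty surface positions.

Most people would clone straight into the supplied vector and start mutagenesis. However, its LEU2 fragment also carries the tRNA3-Leu gene, which is reported to lower Bpa incorporation greatly. True contacts could then look negative, whatever species the insert comes from. Work in this order.

1. Locate the tRNA gene in the sequence, because maps may omit it. It begins 463 nucleotides before the LEU2 start codon. Search any substitute LEU2 vector too, and skip the repair if the gene is absent.
2. Check that HpaI and SfoI cut nowhere else, then excise the segment between their sites in the tRNA gene. Purify and religate the backbone, which works because both ends are blunt. If the sites are unsuitable, delete the gene by inverse PCR, sparing the LEU2 promoter.
3. Sequence the junction and confirm growth without leucine, since selection must still work.
4. Insert the cDNA under a suitable yeast promoter. Add a C-terminal triple FLAG tag for sensitive detection, and end with a non-amber stop so that termination is not suppressed.
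5. Make one amber change per construct from this parent, so that each inherits the repair. Keep the parent as a control.
6. Grow a few constructs with and without 0.5 mM Bpa. Substantial full-length protein without Bpa signals readthrough, so protein activity alone does not prove incorporation.
7. Irradiate cells carrying a known contact mutant at 365 nm, giving about 54 kJ per square meter over 15 minutes on ice. Require a shift that depends on both Bpa and light before interpreting negatives. Even then, Bpa reaches only about 3 angstroms.

The evidence for interference is qualitative and limited to one multicopy vector, and the mechanism is unknown. To measure it for your protein, compare the same amber construct on the original and repaired backbones.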